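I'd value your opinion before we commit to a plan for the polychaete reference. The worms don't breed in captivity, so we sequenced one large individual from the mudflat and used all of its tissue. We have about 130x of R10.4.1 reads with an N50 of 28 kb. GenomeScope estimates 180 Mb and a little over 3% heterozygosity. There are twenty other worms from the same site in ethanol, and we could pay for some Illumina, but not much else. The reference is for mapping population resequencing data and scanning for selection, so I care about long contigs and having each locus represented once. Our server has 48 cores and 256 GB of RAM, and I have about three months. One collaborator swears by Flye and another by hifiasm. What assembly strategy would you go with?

I'd use a recent hifiasm in --ont mode, followed by careful purging. At 3% heterozygosity, the haplotypes will largely assemble separately. Hifiasm is designed to separate them, whereas Flye tends to give a partly collapsed, more fragmented mixture. Your data and server are ample, and each run should take about a day or less.

- Start with Dorado sup basecalls in FASTQ format, rebasecalling on a borrowed GPU if necessary. Keep reads above about 10 kb and Q10, aiming for 80 to 100x, or 40 to 50x per haplotype.
- Run hifiasm --ont -t 48, and check that the homozygous coverage in the log matches your k-mer plot. Set --hom-cov if it doesn't. Expect each haplotype assembly to be near 180 Mb.
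- If the primary assembly is oversized or BUSCO duplication exceeds about 2 to 3%, run purge_dups with manually checked cutoffs. Compare completeness before and after to catch overpurging.
- Screen with FCS-GX and BlobToolKit, since a whole worm brings gut contents, and separate out the mitochondrion.
- Aim for roughly 180 Mb, a multimegabase N50, metazoan BUSCO completeness around 95%, and one main depth peak when the unfiltered reads are mapped back.

Run Flye with --nano-hq plus purge_dups for comparison, and keep it only if it wins on those measures.

If both stay duplicated or fragmented, you have enough depth to remove the redundant haplotype's reads, which can mend breaks that purging leaves. Align reads to the unpurged Flye assembly with LAST and last-split, discard those assigned to flagged haplotigs, and rerun Flye on the rest. Repeat until purge_dups finds no haplotigs, resetting cutoffs each round because filtered regions fall to half depth. Polish the round that best balances N50 and duplication without losing completeness, which needn't be the last. Gains are uncertain in polychaetes, so compare against your once-purged drafts. Another fallback is Dorado correct followed by Verkko or hifiasm.

Spend the Illumina money on several of the ethanol worms at 15 to 20x, which tests the reference and starts your population dataset. Don't polish with them or add them to the assembly, because their alleles differ. If any DNA remains from the original worm, 50x of that would give you an independent accuracy estimate with Merqury.

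Before scanning for selection, mask repeats and regions with abnormal depth or consistently poor mapping quality. Keep the second haplotype too, as it helps you recognise divergent regions where reference bias could mimic a sweep.

Allow about six weeks, leaving the rest for annotation.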